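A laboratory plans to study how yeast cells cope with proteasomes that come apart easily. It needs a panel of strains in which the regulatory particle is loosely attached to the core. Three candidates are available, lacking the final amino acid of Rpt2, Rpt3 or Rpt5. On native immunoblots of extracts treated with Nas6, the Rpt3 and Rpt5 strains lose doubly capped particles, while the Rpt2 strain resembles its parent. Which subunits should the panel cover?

Keep Rpt3 and Rpt5, and rebuild the Rpt2 strain before deciding on it. Each tail docks through a three-residue HbYX motif, and trimming one residue does not reliably abolish its contribution. Rpt2 becomes detectably sensitive to Nas6 when the entire motif is removed, and even then it responds less than the other two. Delete all three residues, which leaves viable cells with enough 26S to assay. Repeat the Nas6 treatment in ATP, looking for fewer doubly capped particles and more free regulatory particle than in untreated extract. A modest shift qualifies Rpt2 as the panel's mild member.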